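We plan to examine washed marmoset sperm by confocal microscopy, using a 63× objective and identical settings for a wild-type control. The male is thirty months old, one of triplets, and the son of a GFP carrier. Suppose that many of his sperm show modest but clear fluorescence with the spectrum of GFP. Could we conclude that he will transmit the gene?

You would be treating the cell that holds a protein as its maker. Proteins can pass between cells and stay detectable, as in roots, where a red reporter seeps into neighbours that never expressed it.

Your male shared fetal blood with two possible carriers. Their immune cells might leave GFP on his sperm, though that route is unproven, and you could enrol a sire who lacks the gene.

By flow cytometry, a non-carrier with a transgenic littermate can show considerable sperm fluorescence without detectable transgene in sperm DNA. That rests on little evidence, but I would suspect microscopy too. Run PCR on his sperm and on skin fibroblasts depleted of blood cells by freezing, thawing and at least five days' regrowth. If both are negative and a host gene amplifies, expect no transmission. Breed him if both are positive.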